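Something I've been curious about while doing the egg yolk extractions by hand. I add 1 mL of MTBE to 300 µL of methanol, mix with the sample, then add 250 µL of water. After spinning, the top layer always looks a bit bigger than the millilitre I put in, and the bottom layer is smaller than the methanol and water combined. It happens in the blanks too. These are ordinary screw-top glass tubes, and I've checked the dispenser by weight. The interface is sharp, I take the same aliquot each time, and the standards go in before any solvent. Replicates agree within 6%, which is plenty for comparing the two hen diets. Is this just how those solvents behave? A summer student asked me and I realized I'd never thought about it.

Yes, that's just how those solvents behave, and nothing is wrong with your extraction. Methanol mixes with both MTBE and water, so when the water splits the mixture into two phases, the methanol is shared between them. The top layer is mostly MTBE with a fair amount of methanol and a little water dissolved in it. Some MTBE goes into the bottom layer too, but less than moves the other way, so the top grows and the bottom shrinks. Volumes also aren't quite additive on mixing, though that is a smaller effect.

Your internal standards go in first, so the analyte to standard ratio doesn't depend on the exact volume of the top layer. With a sharp interface and replicates within 6%, you can carry on as you are. You would only need the true volume to calculate something like absolute recovery or total lipid weight from an aliquot, where assuming 1 mL would give a low answer.

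For the student, it makes a nice five-minute demonstration. Put 5 mL of MTBE and 1.25 mL of water into each of two stoppered measuring cylinders in the hood, and add 1.5 mL of methanol to one. Shake, vent and let them settle. The top layer stays close to 5 mL without methanol and ends up noticeably larger with it.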